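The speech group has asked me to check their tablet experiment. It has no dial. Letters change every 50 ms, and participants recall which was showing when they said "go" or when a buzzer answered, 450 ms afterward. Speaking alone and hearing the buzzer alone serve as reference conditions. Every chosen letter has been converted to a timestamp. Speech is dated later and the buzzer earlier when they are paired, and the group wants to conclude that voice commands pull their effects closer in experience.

The letters are serving as a clock, and each paired trial makes two of them memorable. Naming the wrong one just once in 25 trials would drag each average inward by about 450/25 = 18 ms. Subtracting the reference conditions won't remove that, because they offer no second event to confuse.

So I need the individual responses, timed from speech onset, including those that land near the opposite event. For each speaker, I'll fix two normal distributions from the reference biases and variances, placing the buzzer's 450 ms later. Those alone are my null. Next comes a mixture with weight 1 − p on the requested event and p on the other, sharing p between judgments. Against both I'll fit causal-inference models, which pull the signals together according to how probably they are linked.

I'll compare AIC within each speaker, leave gaps under about 2.5 undecided, and plan to show the effect with and without those favoring the mixture. I don't know how well the models separate with 50 ms steps, so I'll simulate rounded responses and check recovery. Until then, I can only say that the reports shifted.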